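A gene editor would naturally assume that repair templates matching DNA kilobases from a cut yield hardly any edited cells. In the parasite Plasmodium knowlesi, long matching arms can leave about half the survivors edited, probably because it lacks the usual end-joining repair, so cut cells use the template or die.

A biochemist would likewise expect an RNA probe darkened by the quencher BHQ1 to stay dark in a gel. It can be bright there, probably because electrophoresis alters the quencher. Corrections taken from solution then understate how much probe has been cut.

Both export a number without the circumstances that produced it.

**Exercise**

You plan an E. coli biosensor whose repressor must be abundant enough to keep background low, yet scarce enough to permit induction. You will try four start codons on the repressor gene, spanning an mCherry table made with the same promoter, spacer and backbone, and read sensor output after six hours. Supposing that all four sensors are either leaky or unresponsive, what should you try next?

**Solution**

The mCherry table corresponds to experience in other organisms, or to quenching in solution. The repressor gene is the unfamiliar setting. Four levels evenly spread for mCherry may bunch at the extremes here, suggesting wrongly that no workable level exists.

A start codon's strength can differ severalfold between genes, and its rank can change despite identical upstream sequences, probably through mRNA folding and nearby starts. One measured factor repairs the gel calculation, but no single factor repairs a shuffled order.

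First inspect the repressor's opening codons for another in-frame start, which could sustain expression whatever you substitute. Then replace its start with NNN and screen colonies with and without inducer, alongside the parent. If three of the 64 codons would serve, 100 colonies give a chance of 1 − (61/64)^100, or about 99%, of including one. Sequence, rebuild and retest the best switches.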